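A flask of engineered malaria parasites can grow well while its nutrient transport is already impaired. The drug meant to maintain a transport protein may not fully restore its expression. Comparing cultures with and without that drug cancels their shared defect, and an important protein appears dispensable.

Fly larvae carrying an inactive form of a nerve-silencing toxin can likewise show weakened attraction to pheromones, possibly from indirect toxicity. Taking them as normal understates the deficit in silenced larvae. In each case, the baseline already lies partway towards the expected result.

**Worked case**

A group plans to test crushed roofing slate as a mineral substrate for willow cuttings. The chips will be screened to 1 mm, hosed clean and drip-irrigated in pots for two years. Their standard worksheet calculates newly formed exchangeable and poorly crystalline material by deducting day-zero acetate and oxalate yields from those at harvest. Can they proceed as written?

Day-zero slate occupies the position of the impaired controls. It may already resemble weathered material in this assay, probably because crushing leaves surfaces and dust that the reagents attack. As irrigation removes these, the worksheet would set their loss against any new products, and the willows could seem ineffective. The biological cases are resolved with unmodified organisms, but uncrushed slate would have a quite different surface area. This reference must instead share the samples' leaching history.

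The worksheet needs revising. Freshly crushed silicate rock, particularly basalt, can release more to acetate and oxalate than after 20 months of weathering, even following wet sieving and repeated rinsing. The deduction can be negative and does not quantify secondary phases. Whether slate behaves similarly should be checked in replicated unplanted pots, irrigated identically for two years, where falling yields would reveal the shift. Record day-zero and harvest values as operational extractable pools, and estimate the willows' relative effect from planted minus unplanted pots.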